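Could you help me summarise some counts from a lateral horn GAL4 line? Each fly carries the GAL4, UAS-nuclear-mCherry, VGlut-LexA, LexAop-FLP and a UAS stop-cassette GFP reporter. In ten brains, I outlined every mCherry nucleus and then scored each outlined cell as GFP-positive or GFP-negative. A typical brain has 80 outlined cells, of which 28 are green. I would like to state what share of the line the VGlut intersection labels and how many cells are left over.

Your two signals arise by different routes. GAL4 drives mCherry directly, whereas GFP also requires LexA-driven FLP to remove a stop cassette. Because the reporters differ, GFP can appear in cells that the ordinary reporter does not reveal.

That causes trouble when an intersection total from one genotype is compared with a parent total from another. Outside cells then enter the numerator unnoticed, and neither the ratio nor the difference can be trusted. You, however, scored GFP only within mCherry cells in the same brain. Every green cell in your table belongs to the counted parent, so ordinary division and subtraction are right.

1. For each brain, take P as the number of mCherry cells and D as the number of those that also carry GFP.
2. Calculate the labelled share as D/P and the remainder as P − D. Your typical brain gives 28/80, or 35%, with 52 cells left over.
3. Repeat this for all ten brains, keeping each brain's two counts paired.
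4. Report the mean and standard deviation of the share and the remainder, and plot the individual values. Your sample size is ten animals.
5. Give the full genotype and explain that cells were selected in the red channel before green was scored. This tells readers exactly what the denominator contains.

For the typical brain, you could write, "Of 80 mCherry-positive neurons, 28 (35%) were labelled by the VGlut-LexA intersection and 52 were not." Use the same form for the summary across animals. Describe the remainder as GFP-negative, since that is the property you scored.

You need no additional crosses to support this statement, and you can complete the analysis with the table you already have.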